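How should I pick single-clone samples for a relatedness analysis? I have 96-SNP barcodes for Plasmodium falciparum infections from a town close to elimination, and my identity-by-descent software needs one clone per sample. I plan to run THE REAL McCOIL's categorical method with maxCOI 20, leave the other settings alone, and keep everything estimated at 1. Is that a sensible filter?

It could discard samples you want. With that cap and the default starting value of 15, some single-clone samples in simulated low-transmission falciparum data are estimated in the teens despite having no heterozygous calls. A cap at the true maximum is more accurate, so choose one realistic for your town, start within it, and report both settings. A lower cap may merely clip the error, so list each estimate beside its heterozygous count before filtering. Treat a high estimate with a count of zero as a likely artifact, and don't reject a sample as mixed on that number alone.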